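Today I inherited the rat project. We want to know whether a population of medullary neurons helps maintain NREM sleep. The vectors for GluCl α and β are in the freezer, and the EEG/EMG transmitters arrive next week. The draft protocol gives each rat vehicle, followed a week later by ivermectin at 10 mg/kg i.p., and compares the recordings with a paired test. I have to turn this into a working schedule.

Every rat in this draft has a working channel, so nothing tells me what ivermectin does alone. In mice, 10 mg/kg can itself raise wakefulness and cut NREM and REM sleep. That is just what I would expect from silencing sleep-promoting cells, and a consistent drug effect would pass a paired test easily.

I cannot simply choose a tiny dose. In mice, 5 mg/kg appears usable, while 2.5 mg/kg may leave sleep unchanged even with both subunits. Those figures rest on limited evidence with propylene glycol as the vehicle, so I must find the window for rats myself.

1. I will add rats that receive the same surgery but only β, which cannot form a functional channel.
2. I will record their baseline for 24 hours, then record at least 48 hours after each candidate dose, beginning at 5 mg/kg. A dose fails if it shifts any sleep state. Its confidence intervals must also exclude changes comparable to the one we are looking for.
3. I will verify silencing in two-subunit rats on the second day, using electrophysiology or c-Fos with a marker for our cells.
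4. Both groups will get vehicle first and ivermectin afterward, at the same circadian time, with four days of recording each. I will analyze every light and dark phase separately, since pooling could hide a late or nighttime effect.
5. I will calculate (ivermectin − vehicle) in two-subunit rats minus (ivermectin − vehicle) in β-only rats, and test the group × treatment interaction.
6. If we add sleep deprivation, I will repeat the drug-only control under it, because undisturbed baseline sleep does not guarantee a normal rebound.

Dose validation therefore goes first on the calendar. If no dose both silences the cells and spares control sleep, we will need another silencing tool.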